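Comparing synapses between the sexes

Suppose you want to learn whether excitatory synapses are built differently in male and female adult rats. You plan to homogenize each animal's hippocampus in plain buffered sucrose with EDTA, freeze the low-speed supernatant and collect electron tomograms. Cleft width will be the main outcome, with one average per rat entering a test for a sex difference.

An animal's average depends partly on how its synapses broke apart. In this type of isolate, terminals bearing only an open piece of postsynaptic membrane have clefts near 40 nm. Those with a closed postsynaptic compartment resemble intact cultured synapses, at slightly above 30 nm.

If a fraction f of the terminals is open, then:

pooled mean = sealed mean + f × (open mean − sealed mean).

With a gap of around 8 nm, a difference of 0.25 in f produces an apparent sex difference of 2 nm, even when neither class differs between the sexes.

To avoid this, classify terminals before measuring, with the animal's sex concealed. Aim for about ten of each class per rat, expecting to image around five terminals for each sealed one. Keep the buffer and membrane landmarks constant, and calculate two means per animal. Describing either as the spacing in the living brain additionally requires intact synapses measured in the same manner.

For this project, test males against females within each class, using rats as replicates, and report the open fractions alongside.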